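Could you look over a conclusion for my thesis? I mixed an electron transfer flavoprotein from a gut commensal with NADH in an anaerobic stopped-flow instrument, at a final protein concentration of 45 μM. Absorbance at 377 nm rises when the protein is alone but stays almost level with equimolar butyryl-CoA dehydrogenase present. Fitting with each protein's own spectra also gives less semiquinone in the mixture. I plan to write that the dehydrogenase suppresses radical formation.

Hold that conclusion until you have counted the radicals by electron paramagnetic resonance (EPR). The dehydrogenase could be increasing the yield while making each bound semiquinone absorb less, and your references cannot reveal that.

First, freeze matched endpoints with and without dehydrogenase, along with resting protein for background. Convert their double integrals to concentrations using 5–80 μM semiquinone standards recorded at identical, nonsaturating settings. Use an independent spin standard if those standards are incompletely converted. Your product should be about 13–15 G wide, so leave out much narrower signals.

Next, make semiquinone by adding dithionite anaerobically until the 377 nm peak stops growing. Mix it with dehydrogenase at your working concentrations, adding no more reductant, and compare against the dilution-corrected sum of the separate spectra. A rapid stopped-flow drop without radical loss or partner reduction points to a binding effect.

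Let EPR decide what the partner does to the yield. If the controls agree, write that binding helped mask semiquinone formation. This behavior is documented for just one pair, and it may not explain your whole flat trace.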